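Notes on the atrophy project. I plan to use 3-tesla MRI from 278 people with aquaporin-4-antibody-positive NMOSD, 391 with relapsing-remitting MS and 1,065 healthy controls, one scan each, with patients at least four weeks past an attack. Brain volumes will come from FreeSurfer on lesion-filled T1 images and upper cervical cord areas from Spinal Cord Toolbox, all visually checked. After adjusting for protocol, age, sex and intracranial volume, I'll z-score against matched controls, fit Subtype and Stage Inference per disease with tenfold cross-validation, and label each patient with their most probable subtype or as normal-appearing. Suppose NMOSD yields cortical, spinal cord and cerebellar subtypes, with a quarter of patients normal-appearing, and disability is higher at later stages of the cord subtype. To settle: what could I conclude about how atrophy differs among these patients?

With one scan each, I first wonder whether noise could decide a patient's subtype. Rescan error for regional volumes and cord area is roughly 1 to 3%, against an adjusted spread among controls of perhaps 7 to 10%, so it contributes about 0.1 to 0.4 z-units. Subtypes typically differ by one or two z-units, often across several regions. Continuing atrophy of perhaps 0.5 to 1% a year adds only about 0.1 z-units annually. Barring a new attack, I would expect most clearly atrophic patients to keep their label on rescanning, with switches concentrated near the boundaries.

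Could the subtypes instead be passing stages of one process? Lost tissue doesn't return, so a patient with a thin cord and preserved cortex can hardly become one with a shrunken cortex and preserved cord. Residual swelling at four weeks could mask cord loss in a few recent cervical attacks, but is unlikely to create whole groups. The sequences do converge once all regions reach their maximum modelled scores, but few NMOSD patients should be that extensively affected.

I also check whether I run out of patients. Removing about 70 normal-appearing people leaves about 208, or roughly 70 per subtype, and each training fold retains 90% of them. That should support broad patterns and their early events, although the order of sparsely populated late stages will be less certain.

Provided the patterns recur across folds, I could conclude that atrophy in NMOSD is heterogeneous, with cortical-led, cord-led and cerebellar-led patterns that are probably reasonably stable, while a quarter of patients have no atrophy detectable at my thresholds. Within the cord subtype, more advanced atrophy accompanies greater disability, consistent with accumulated damage from myelitis. The stages give an inferred order of tissue loss, and I would need follow-up scans to establish whether, and how fast, individuals move through them.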